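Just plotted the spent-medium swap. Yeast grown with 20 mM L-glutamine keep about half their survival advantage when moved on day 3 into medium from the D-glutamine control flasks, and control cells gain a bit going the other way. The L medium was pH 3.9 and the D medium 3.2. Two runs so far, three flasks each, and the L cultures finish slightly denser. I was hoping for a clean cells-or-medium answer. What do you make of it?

It looks like both, and the two directions of the swap agree. Part of the advantage travels with the medium and part stays with the cells, although with two runs I wouldn't put much weight on it being half.

My best bet is that pH explains much of both parts. Acidic spent medium shortens yeast survival, and 3.2 versus 3.9 is a fivefold difference in proton concentration. By day 3, the L cells may simply have suffered less acid damage, so the retained benefit needn't be a separate mechanism. L-glutamine is also a good nitrogen source, which the D form doesn't match. That fits the higher density and could change both cell reserves and leftover acetate or ethanol.

Next, repeat the swap with each cell type in each filtered medium at both pH 3.2 and 3.9, adjusted with HCl or KOH. Include cells spun and returned to their own medium, match densities, and normalize to CFUs just after transfer. If the medium effect follows pH, that part is explained. If L medium still wins at matched pH, measure acetate and ethanol.

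Add unsupplemented flasks too, since a D isomer isn't necessarily inert. D-serine can extend yeast survival from about 10 mM, even without raising pH. I don't know whether D-glutamine does, but if your D cultures outlive unsupplemented ones, L versus D understates the total benefit, and your swap addresses only the extra advantage of the L form.

Alongside that, grow the cultures buffered to pH 6 with 100 mM MES, checking that it holds and allowing for longer survival. If the advantage vanishes, acidification probably explains both parts. If it persists, compare against nitrogen-matched ammonium sulfate to see whether it is specific to glutamine.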